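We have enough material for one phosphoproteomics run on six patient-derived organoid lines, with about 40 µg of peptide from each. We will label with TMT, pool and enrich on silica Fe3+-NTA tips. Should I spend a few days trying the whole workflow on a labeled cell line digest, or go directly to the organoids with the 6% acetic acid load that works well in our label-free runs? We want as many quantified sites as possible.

Spend the days on the labeled digest. TMT-labeled phosphopeptides can flow through these tips, so success with label-free samples does not establish your recovery. The organoid run would give you little warning, either. Its eluate could be highly specific and its ratios ordinary, with every channel having lost material together.

Prepare a TMT half and a mock-labeled half from one digest. Run equal amounts of each, matching your intended pool size, in both 6% and 0.5% acetic acid. For the latter, equilibrate with 0.5% acetic acid at pH 3.0 and load the desalted peptides in 0.5% acetic acid. Wash with 1% trifluoroacetic acid in 80% acetonitrile, followed by 0.5% acetic acid. Elute with 200 mM ammonium dihydrogen phosphate and desalt.

Re-enrich the flow-throughs and washes, and compare the proportions of phosphopeptide signal lost. Use labeled standards added before and after enrichment to check absolute recovery.

The milder load is the first remedy to try, and this pilot will show whether it helps. Stay with 6% if little labeled material escapes, and move to 0.5% if it retains more with acceptable specificity.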